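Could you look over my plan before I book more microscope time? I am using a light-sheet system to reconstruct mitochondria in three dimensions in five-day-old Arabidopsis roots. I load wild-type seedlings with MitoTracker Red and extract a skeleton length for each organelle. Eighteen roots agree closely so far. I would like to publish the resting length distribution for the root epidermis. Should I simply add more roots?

Spend the next session on unstained seedlings carrying matrix-targeted GFP. MitoTracker Red can yield bigger, more elongated mitochondria than genetic labels, and neither extra roots nor three-dimensional optics removes an error common to every specimen.

Image the same epidermal zone under matching light conditions, and build your distribution from those seedlings, treating each root as one replicate. Confirm it with an outer membrane reporter, since protein tags can also affect shape. Don't rescale your existing numbers, because no general correction is established. Save the dye for spotting large treatment effects.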